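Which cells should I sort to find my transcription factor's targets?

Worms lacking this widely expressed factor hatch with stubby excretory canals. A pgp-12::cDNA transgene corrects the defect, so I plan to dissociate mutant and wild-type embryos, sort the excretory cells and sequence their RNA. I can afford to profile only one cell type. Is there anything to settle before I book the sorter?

Best answer: Confirm the cell first, or you may miss the relevant targets. Like glt-3, pgp-12 drives reporters in other embryonic tissues, so your rescue fits autonomy without establishing it. The risk is unquantified, so image your exact fragment in whole embryos before and during outgrowth. Then repeat the rescue using the 785 bp upstream of the T28H11.8 start codon, whose late onset makes failure ambiguous. Alternatively, drive ZIF-1 with it to deplete ZF1-tagged protein. Endogenous ZIF-1 acts in early somatic cells, so include tag-only controls and use zif-1(gk117) if your factor is needed then.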